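How can a cell type appear to multiply while its share shrinks? I have been reading about human retinal organoids that lack the tumor suppressor RB1. Their dividing cone precursors stain with markers normally trusted for ganglion and horizontal neurons, and so get counted as those neurons. What I take from this is that specificity established in normal tissue may fail once growth is disturbed.

Now to my scheduling.

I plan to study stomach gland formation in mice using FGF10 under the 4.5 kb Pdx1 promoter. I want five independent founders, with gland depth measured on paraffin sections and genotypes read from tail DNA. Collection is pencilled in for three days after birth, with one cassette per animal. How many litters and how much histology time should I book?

Both estimates assume that the promoter keeps to its normal range while driving a growth signal. If other cells share it, I will be altering more than I have budgeted for. The promoter is my neuronal marker, and early lung cells, which briefly show weak PDX1, are my cone precursors. But my label acts on its cells: FGF10 probably holds them in their progenitor state.

The analogy could not tell me the cost, which is lung malformation in about half of founders, with death around birth. Postnatal collection would leave me a depleted, selected group.

I will collect at E18.5 and book enough litters for five founders at our facility's usual transgenic rate. If the rough one-half estimate holds, five give a 97% chance of at least one affected lung. Since a lone lobe can be abnormal, each founder needs five extra cassettes, one per lobe. That makes 25, plus nontransgenic littermate controls, with time for transgene in situ hybridization at several levels.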